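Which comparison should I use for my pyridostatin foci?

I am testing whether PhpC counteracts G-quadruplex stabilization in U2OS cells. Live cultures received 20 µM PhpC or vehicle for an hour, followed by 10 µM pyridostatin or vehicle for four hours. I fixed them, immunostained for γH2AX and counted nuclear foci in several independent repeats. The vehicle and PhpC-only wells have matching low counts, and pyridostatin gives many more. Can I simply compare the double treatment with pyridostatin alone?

Your γH2AX baseline is the same with and without PhpC, so yes, the direct comparison answers your question.

That comparison becomes misleading when PhpC creates foci by itself, as it can in pre-extracted, fixed cells stained with the quadruplex probe azMultiTASQ. There the extra foci, mostly cytoplasmic, can cover up a reduced ligand effect, and each ligand response has to be measured over its own background. PhpC is not expected to do this to γH2AX, and your controls agree. Both of your pyridostatin groups start from the same level, so dividing by their baselines would just cancel out.

Take the mean foci per nucleus for each condition in each repeat, using one threshold throughout that repeat. Divide the double treatment by pyridostatin alone and test the logs of those ratios against zero. Report the ratio with its confidence interval, and plot both controls alongside it. A value reliably below one means that PhpC reduced the damage signal, which supports a role for quadruplex folding. The counts need not return all the way to vehicle.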